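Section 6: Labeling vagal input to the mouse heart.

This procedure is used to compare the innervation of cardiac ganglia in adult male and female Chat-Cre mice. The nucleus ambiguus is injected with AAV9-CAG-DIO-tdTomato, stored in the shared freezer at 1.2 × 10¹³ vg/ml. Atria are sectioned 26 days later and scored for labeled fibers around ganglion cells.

1. Mix 3 µl of stock with 27 µl of cold sterile PBS to reach 1.2 × 10¹² vg/ml. AAV here can reportedly turn suddenly toxic after two to three weeks, before harvest.
2. Deliver 50 nl at three positions 300 µm apart along the right nucleus, because its cardiac neurons are dispersed.
3. Pilot each lot through day 26 with daily health checks and humane endpoints, because no dose is proven safe. Reduce it if mice sicken late.
4. Immunostain for tdTomato, so that thin axons show without extra virus.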